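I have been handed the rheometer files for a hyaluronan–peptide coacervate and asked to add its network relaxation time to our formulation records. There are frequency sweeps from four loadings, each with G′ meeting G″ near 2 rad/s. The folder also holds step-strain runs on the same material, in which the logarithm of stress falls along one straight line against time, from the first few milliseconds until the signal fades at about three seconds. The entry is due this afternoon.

The standard move is to take one over the crossing frequency, and its weakness is that it can pick up the wrong motion. If a quick conformational mode contributes more than about a quarter as much viscosity as the network does, the answer can be far shorter than the network's time. For such a sample I would fit two Maxwell components to both moduli and record the longer time.

Do I have that second mode? With so much viscosity and a short lifetime, it would carry a large share of the initial stress. I would see a steep early drop in the step-strain trace, followed by a shallower tail. These traces keep one slope from milliseconds onward, well before the half second that the crossing implies. One exponential governs this whole window, so there is no fast mode pulling the crossing away from the network time.

I will use the ordinary calculation, which gives 1/(2 rad/s) = 0.5 s. I will repeat it for each loading and enter the average and standard deviation, along with the temperature and buffer.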